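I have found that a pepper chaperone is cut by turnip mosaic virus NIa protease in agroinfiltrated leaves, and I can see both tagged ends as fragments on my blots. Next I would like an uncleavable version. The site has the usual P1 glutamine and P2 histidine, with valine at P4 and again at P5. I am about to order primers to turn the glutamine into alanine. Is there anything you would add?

Add primers that change both P2 and P1 to alanine. With only the glutamine replaced, the protease may cut one residue earlier, using your P5 valine as P4 and the new alanine as its preferred small P1′. Check each design by shifting the cut one or two residues either way and looking for that pairing of valine and a small residue. This explanation is likely but unproven, so compare both mutants with the wild type, using active and inactive protease, and choose one that leaves no detectable fragments.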